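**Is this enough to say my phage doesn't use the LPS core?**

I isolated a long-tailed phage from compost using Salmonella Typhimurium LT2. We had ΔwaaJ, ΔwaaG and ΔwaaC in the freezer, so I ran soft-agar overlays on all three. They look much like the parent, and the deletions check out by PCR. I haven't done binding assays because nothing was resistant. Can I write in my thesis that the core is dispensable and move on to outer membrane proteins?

Your three mutants are all rough, whereas LT2 is smooth. O-antigen hangs from the outer core, so each deletion removes it too. That can uncover a protein receptor, leaving your entire set sensitive even if the phage cannot infect LT2 without a particular core sugar. This has been established for only one phage and host, so here is how to check yours.

1. Most importantly, delete waaB. You will remove the branch galactose, Gal II, while retaining O-antigen. Also make a version with waaB supplied back.
2. Run their LPS beside LT2's and silver-stain it. You want matching ladders, because a sparse coat might let the phage reach a protein.
3. Get ΔwaaL, which is rough with an intact core. If it is resistant, your phage needs O-antigen and truncations cannot address the core. If it is more sensitive than LT2, O-antigen is a barrier.
4. Calculate efficiency of plating as mutant titre divided by reference titre. LT2 is the reference for smooth strains, and ΔwaaL is the reference for your freezer mutants.
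5. Do those binding assays on everything, sensitive or not. Try 0.01 phage per cell for 20 minutes, adjusting from an LT2 time course. Spin down the cells and calculate the adsorbed fraction as 1 − (supernatant titre / cell-free control titre).
6. Preincubate phage with purified LPS. If it binds Gal II, LPS from LT2 and the complemented strain should block adsorption, while ΔwaaB LPS should not.
7. Knock out candidate proteins in both smooth and rough cells, since a protein may matter only in the latter.

If ΔwaaB is resistant and complementation restores plaques, write that wild-type infection requires Gal II. If it stays sensitive, claim only that Gal II is dispensable. A truncation that binds poorly yet plaques normally suggests that the core helps attachment to rough cells without being essential there.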